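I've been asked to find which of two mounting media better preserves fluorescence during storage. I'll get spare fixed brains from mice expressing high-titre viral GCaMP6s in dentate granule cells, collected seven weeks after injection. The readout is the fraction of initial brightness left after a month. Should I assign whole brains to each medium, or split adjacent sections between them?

All this tissue will have lived with a probe, and probes can alter the biology they report. A tagged fragment of a yeast prion protein can even erase a mutation's effect on aggregate size.

Here, strong GCaMP6s expression can cause generalized seizures around weeks 6–8, which is why I'd favour GCaMP6f over greater sensitivity for chronic dentate imaging. These mice may well be affected. But that misleads only if I call their physiology normal, and I'm measuring fading in dead tissue. Adjacent sections share whatever happened in life.

I'll use the brains as supplied, alternate sections between media, image at fixed settings and compare retained brightness within each brain.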